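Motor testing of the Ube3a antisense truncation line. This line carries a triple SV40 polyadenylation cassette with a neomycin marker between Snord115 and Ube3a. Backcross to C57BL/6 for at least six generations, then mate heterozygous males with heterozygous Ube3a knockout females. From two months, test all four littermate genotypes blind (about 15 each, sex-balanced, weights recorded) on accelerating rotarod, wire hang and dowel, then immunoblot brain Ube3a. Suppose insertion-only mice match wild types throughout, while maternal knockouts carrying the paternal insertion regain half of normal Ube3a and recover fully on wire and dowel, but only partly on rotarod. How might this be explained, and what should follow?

I start with what the blot detects, which is Ube3a from any allele and any cell in the homogenate. Glia express paternal Ube3a anyway, so a failed cassette would still leave a faint band. That background should be far below half of normal, though, and the knockout littermates measure it directly. Without unsilencing, I would expect the double mutants to match those littermates in both protein and behaviour. A rise to half fits termination of the antisense transcript and partial release of the paternal allele in neurons.

Next I consider what else moves the motor scores. All three tasks respond to body weight, and maternal knockouts tend to become heavy, so slimming could improve hanging, while residual weight could depress rotarod times. To explain the pattern, weight would have to account for the genotype differences among mice of the same sex. The recorded weights can show that, but with this much protein restored I expect it to be a contributor at most. A general performance boost from the cassette or neomycin marker is unlikely because insertion-only mice match wild types.

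I also wonder about ceilings. If wire and dowel trials stop at a fixed time, mildly impaired mice can look normal, whereas an accelerating rod keeps getting harder. That would qualify the word "fully" without undermining the rescue.

I therefore read this as real, partial restoration of paternal Ube3a, sufficient for wire and dowel performance but insufficient for the greater coordination and learning demands of the rotarod. Half of normal in a homogenate could also reflect uneven restoration among neurons. I would next confirm reduced antisense RNA downstream of the cassette and increased paternal Ube3a transcript, then immunostain cortex, striatum and cerebellum. I would compare initial rotarod performance with learning across trials, allowing for weight, and test whether stronger, early unsilencing closes the remaining gap.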